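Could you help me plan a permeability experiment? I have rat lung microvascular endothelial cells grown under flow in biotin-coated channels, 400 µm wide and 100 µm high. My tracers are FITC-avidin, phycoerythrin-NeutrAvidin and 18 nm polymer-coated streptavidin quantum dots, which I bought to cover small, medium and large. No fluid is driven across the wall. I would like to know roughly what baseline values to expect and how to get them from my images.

Plan for the dots to give the highest value. Your small-to-large series would predict permeability if all three used the junctions, but such dots seem to cross the cells themselves, over much more of the surface. As rough guides, allow for 10⁻⁵ cm/s for dots, a quarter of that for avidin, and 10⁻⁶ cm/s for the large protein. Putting the dots last could leave you wrong by more than tenfold. These expectations have a thin basis and may not transfer to another dot coating, so determine the route along with the rate.

1. Start without cells. Check that a dilution series gives linear fluorescence and that the coating can hold much more tracer than a run will supply.
2. Perfuse the monolayer with about 0.1 µM tracer in 1% albumin and measure I₀, the intensity of the filled lumen.
3. At two-minute intervals for about twenty minutes, briefly wash out free tracer and image the bound signal, I. Make sure I and I₀ report tracer amounts for the same stretch of channel.
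4. Calculate P = (dI/dt)(V/A)/I₀ with time in seconds. Binding is cumulative, so the slope represents flux. Your V/A is ab/[2(a+b)] = (400 × 100)/1,000 = 40 µm, or 0.004 cm.
5. End with 10 nM platelet-activating factor, because resting protein deposits are hard to see. Overlay each tracer on cell outlines and nuclei. Border lines or spots where three cells meet mark junctional passage. A broad haze with dark nuclei suggests a transcellular path.
6. Repeat the dots on a biotin-free surface, or remove the cells and see whether the signal stays. Cytoplasmic dots can mimic captured ones, so report their permeability as apparent until then.
7. Stain a parallel channel with lectin. A depleted glycocalyx may raise dot permeability severalfold with little change in avidin.

Judge junctional size selectivity from the two proteins alone. Fast dot accumulation is no reason by itself to discard a culture.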